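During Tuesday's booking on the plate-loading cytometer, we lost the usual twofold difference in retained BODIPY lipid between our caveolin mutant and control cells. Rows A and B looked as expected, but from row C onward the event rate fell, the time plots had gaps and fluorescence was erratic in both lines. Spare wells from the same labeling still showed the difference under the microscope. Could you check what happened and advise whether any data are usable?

This sounds like a partial clog or air entering the sample line around row C, although I can't confirm it without the files or instrument log. Your spare wells suggest that the labeling worked.

A clog from clumped cells is likeliest, and would persist across wells. Air from low well volume, wrong probe height or low sheath is next, and typically gives gaps with bursts of odd scatter. Settling would lower the event rate but wouldn't explain erratic fluorescence. Ask the facility for Tuesday's log and whether the next user had trouble.

Rows A and B are probably usable if scatter and fluorescence are steady over time and both lines are represented. Check the end of B especially. I'd exclude row C onward on acquisition grounds, treating any stable stretches as exploratory, and keep the raw files.

Before repeating, have the probe cleaned, the system primed and QC beads run. Filter cells through 40 µm mesh at about one million per mL in cold PBS with 2 mM EDTA, leave spare volume in each well and enable mixing and rinses. Alternate genotypes across the plate, with beads at intervals, and stop if the time plot breaks up. If beads run cleanly from a tube but not from the plate, the loader is at fault, so use tubes.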